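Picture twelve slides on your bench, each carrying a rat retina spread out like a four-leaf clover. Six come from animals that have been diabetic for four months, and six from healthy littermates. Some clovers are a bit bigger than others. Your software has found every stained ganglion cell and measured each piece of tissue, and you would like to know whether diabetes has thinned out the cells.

You will want to divide each count by its own mount's area. But your scissors helped decide that area. They take off varying amounts of the rim, where cells are scarce, and perhaps more from diseased eyes. A clipped retina therefore looks denser while containing fewer cells, and real loss can disappear. So line up all twelve on the optic disc, find the territory that every one of them retains, and divide the cells there by the tissue area there. Compare those values, one per rat, and claim nothing about the rim you excluded.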